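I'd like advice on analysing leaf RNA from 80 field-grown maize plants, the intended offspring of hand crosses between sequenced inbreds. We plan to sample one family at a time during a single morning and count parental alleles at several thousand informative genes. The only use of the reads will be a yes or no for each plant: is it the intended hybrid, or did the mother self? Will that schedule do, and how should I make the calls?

Your schedule is fine. Sampling family by family causes trouble when allelic ratios are compared between groups, gene by gene, to infer regulatory divergence. In leaves of maize hybrids in the field, ratios at hundreds of genes vary with collection order over roughly 90 minutes, so such comparisons need the groups interleaved.

You, however, are asking whether the father's alleles are present across thousands of genes. A true hybrid expresses them throughout the genome, while a selfed plant has none to express. Shifts at a small minority of genes cannot turn one pattern into the other, whatever causes them. Use the ordinary procedure.

1. Tag each plant and match its tag to its tube. Clean the tool between plants, since carried-over tissue can supply alleles that the plant lacks.
2. For each cross, list the SNPs at which the parents are homozygous for different alleles.
3. Align the reads and apply your normal filters for quality, ambiguous mapping and reference bias.
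4. Count maternal and paternal reads per gene, keeping genes with enough coverage for both alleles to be seen.
5. For each plant, divide the number of genes showing both alleles by the number of informative genes covered. Check that those genes are spread over all ten chromosomes.
6. Call a plant hybrid when both alleles appear at most of these genes. Call it selfed when paternal reads appear only at the trace level expected from errors. A few genes expressing one allele do not count against a hybrid.
7. Recheck any intermediate plant for mixed tissue, a wrong label or stray pollen.

These calls need neither a special field layout nor a term for order. Go ahead and collect one family at a time.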